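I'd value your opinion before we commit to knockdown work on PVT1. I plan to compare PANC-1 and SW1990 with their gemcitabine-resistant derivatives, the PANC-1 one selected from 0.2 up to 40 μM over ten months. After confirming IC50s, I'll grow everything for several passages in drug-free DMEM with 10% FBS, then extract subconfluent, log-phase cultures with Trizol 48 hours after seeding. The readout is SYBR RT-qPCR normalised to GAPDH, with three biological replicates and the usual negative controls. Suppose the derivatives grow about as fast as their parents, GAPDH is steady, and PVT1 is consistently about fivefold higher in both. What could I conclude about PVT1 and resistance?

A different cell-cycle distribution could shift a transcript's average level, but fivefold is a lot to explain that way. Even if PVT1 were expressed in only one phase, that phase would have to grow from, say, 15% to 75% of cells. That is implausible in log-phase cultures growing at similar rates. Your drug-free passages likewise make an acute gemcitabine response unlikely.

PVT1 could also be a passenger of prolonged selection, particularly as it lies beside MYC at 8q24 and the two are often gained together. Seeing the rise in two backgrounds argues against chance drift, though it doesn't exclude co-selection. That would leave the association intact, and it is what your knockdown would help resolve.

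You could conclude that PVT1 is stably elevated about fivefold in association with acquired gemcitabine resistance in both lines, though you couldn't yet say that it contributes to resistance. That is a sound basis for going ahead. I'd use two independent antisense oligonucleotides or siRNAs, measure MYC alongside, and ask whether lowering PVT1 moves the IC50 towards the parental value.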